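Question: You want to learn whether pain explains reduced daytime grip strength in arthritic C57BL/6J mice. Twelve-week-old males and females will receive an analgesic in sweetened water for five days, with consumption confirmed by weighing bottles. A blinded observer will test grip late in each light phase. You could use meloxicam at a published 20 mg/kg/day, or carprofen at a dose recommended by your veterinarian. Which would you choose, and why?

Model answer: The design verifies a quantity summed over a whole day, yet measures the response at one moment. If input is uneven and elimination fast, the sum says little about that moment. The body can be heavily exposed at one hour and barely exposed at another.

Mice take most of their water at night, and meloxicam's half-life in them is about 2.3 hours. Twelve hours without intake leaves only 3%, so the test falls near the daily minimum. Persistently poor grip might then be declared unrelated to pain when little analgesic was circulating. This regimen is also associated with weaker grip in healthy mice, which would push towards the same conclusion.

I would choose carprofen. Even at target consumption, meloxicam in water leaves daytime levels below the estimated therapeutic range, and five days at this dose can cause gut injury and serious illness, especially in females.

Carprofen has better support for stable levels by this route, but its efficacy in this model needs confirming. I would include treated mice without arthritis to reveal any effect on grip itself. If the regimen is untested, I would first examine gut histology in both sexes and measure plasma at the ends of the dark and light phases, early and late in the course.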